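An experiment keeps changing while you wait, and an early difference may be gone when you look. Delete a gene that mouse sperm precursors need, and its protein can vanish within days. The deficient cells then die, probably without replacement. Collect late and you mostly examine cells that escaped deletion, so the mutant looks deceptively normal. Any triggered response can have such a window.

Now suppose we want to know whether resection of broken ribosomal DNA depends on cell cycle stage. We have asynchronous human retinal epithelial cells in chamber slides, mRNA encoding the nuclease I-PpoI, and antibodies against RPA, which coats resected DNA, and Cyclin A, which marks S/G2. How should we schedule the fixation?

Transfection, like deletion, starts a clock, and our groups can grow alike as it runs. In the testis the affected cells disappear. Here the slower cells catch up. For 2 hours, nucleolar RPA belongs almost entirely to S/G2, but G1 acquires it from about 4 hours, possibly because repeated cutting makes the breaks persistent. At 6 hours you could see a lovely signal in both and conclude that stage is irrelevant.

So test stage dependence at 1 to 2 hours, within a series fixed at 0, 1, 2, 4 and 6. If you can afford only one slide, choose 2 hours. Stain for the damage marker γH2AX to show that both groups were cut comparably, and describe late G1 signal separately, as resection after prolonged nuclease exposure.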